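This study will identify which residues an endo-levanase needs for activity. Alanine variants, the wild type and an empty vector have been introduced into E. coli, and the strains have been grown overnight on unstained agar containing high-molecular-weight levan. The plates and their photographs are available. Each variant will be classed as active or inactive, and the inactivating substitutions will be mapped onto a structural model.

Before mapping, we will count any turbid or clear zone as provisional activity. Incomplete levan digestion can increase cloudiness, so requiring clearing could make dispensable residues look essential.

Melted agar plugs will undergo thin-layer chromatography. An oligosaccharide ladder present in the zone but absent from distant and empty-vector agar will support an active call. Because evidence for these appearances is limited to one enzyme and levan, we will check wild-type plugs first. Apparent losses of function will be mapped only after we measure initial reducing-sugar release and verify soluble expression.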